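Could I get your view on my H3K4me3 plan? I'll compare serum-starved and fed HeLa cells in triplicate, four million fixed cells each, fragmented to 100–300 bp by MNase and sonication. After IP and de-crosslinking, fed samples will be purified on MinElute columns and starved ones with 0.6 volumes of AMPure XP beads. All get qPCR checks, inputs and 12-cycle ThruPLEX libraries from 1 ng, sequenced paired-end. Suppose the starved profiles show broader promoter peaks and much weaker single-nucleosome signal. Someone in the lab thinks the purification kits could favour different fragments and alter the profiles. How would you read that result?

Your two groups differ in purification as well as serum, so we need to ask whether both methods recover the same DNA. A swap between high-recovery kits would usually matter little, since MinElute and beads at a generous ratio both retain nucleosome-length fragments. The bead ratio is what matters here. At 0.6 volumes, AMPure mainly binds fragments above roughly 400–500 bp and leaves most 150 bp DNA in the supernatant, whereas MinElute retains fragments down to about 70 bp.

You would therefore discard most of the starved samples' 100–300 bp material and build libraries from the longer tail, enriched for multi-nucleosome fragments. That directly produces broader promoter peaks and weaker single-nucleosome signal, and the effect is easily large enough to explain your whole result.

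The controls won't cancel it. Inputs purified the same way share the bias, but dividing by them cannot restore lost resolution. qPCR enrichment can still look good on long fragments, using 1 ng per library conceals the poor recovery, and all three replicates will repeat the error.

I would read this as a probable size-selection artefact, with no conclusion yet about starvation. Your colleague is right in this case. Purify both groups and their inputs identically, using MinElute or about 1.8 volumes of beads. If you already have data, look for depleted 150 bp inserts in the starved inputs as well as the IPs. Filtering reads by size won't reliably rescue the comparison, so recover the DNA from any saved bead supernatants or repeat the ChIP.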